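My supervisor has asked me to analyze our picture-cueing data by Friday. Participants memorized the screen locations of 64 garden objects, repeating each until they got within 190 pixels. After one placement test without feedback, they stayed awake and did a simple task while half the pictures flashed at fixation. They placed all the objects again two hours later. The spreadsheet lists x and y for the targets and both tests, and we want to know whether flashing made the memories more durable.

These numbers come from people who were told that near enough was correct. Someone puts the watering can 100 pixels too low, passes, and goes on remembering it there. A flash at fixation offers no correction, so I expect it to strengthen that private location.

I was going to subtract first-test error from second-test error. But if the can slides 50 pixels horizontally, its error only rises to about 112. I would see 12 pixels of a 50-pixel change, and a baseline covariate would be equally blind to direction.

My primary score will be the displacement between tests, sqrt((x2 − x1)² + (y2 − y1)²). I'll remove first placements whose errors exceed the person's mean by over two standard deviations, then equate the conditions on initial error. With labels hidden, I'll check that displacement averages less than final target error for most participants. Failing that, target error takes over.

Then I'll test participants' unflashed-minus-flashed displacement against zero. Accuracy goes in the same table, since durable does not mean correct, and support for displacement being more sensitive is still thin.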